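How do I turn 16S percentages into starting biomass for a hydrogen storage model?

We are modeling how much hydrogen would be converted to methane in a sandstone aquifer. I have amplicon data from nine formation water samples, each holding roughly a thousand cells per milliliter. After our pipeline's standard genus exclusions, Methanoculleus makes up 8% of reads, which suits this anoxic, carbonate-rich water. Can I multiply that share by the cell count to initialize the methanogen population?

Best answer: First establish that this population lives in the aquifer, because your whole forecast depends on it. Methanogens can appear in DNA extraction blanks. Published exclusion lists grew out of bacterial surveys, so they let archaeal contaminants through, however well those suit your water.

Sequence field, service water, extraction, and no-template controls with every primer set you used, confirming archaeal coverage. In the unfiltered table, compare the counts and prevalence of each exact Methanoculleus variant between samples and controls.

Variants that recur in the water and are missing from controls are probable residents. Those similarly represented in controls are possible contaminants, although you should check whether rich neighboring samples leaked into the blanks.

Also revisit that 8%. Discarding a fraction f of reads inflates the remainder by 1/(1 − f), so if you discarded half, it began as 4%. No safe abundance cutoff has been established.

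Until controls and independent extractions or cultures support residence, run the model both with and without native methanogens, and label their origin unresolved.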